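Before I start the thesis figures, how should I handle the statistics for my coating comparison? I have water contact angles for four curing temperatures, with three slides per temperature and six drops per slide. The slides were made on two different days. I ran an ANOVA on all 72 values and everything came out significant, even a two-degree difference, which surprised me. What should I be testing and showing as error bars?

Treat the slide as your replicate, so n = 3 per temperature. Drops on one slide share the same coating, and counting them as independent makes the standard errors too small, which probably explains the surprising significance.

Average the six drops on each slide and run an ANOVA on the 12 means, with temperature as a factor and day as a block. Follow with Tukey comparisons and report the differences with 95% confidence intervals. A mixed model with slide as a random effect gives essentially the same answer, and is better if drop counts are unequal. If you mainly care about the trend, regress the slide means on temperature, keeping day in the model.

First check how the temperatures fell across the days. If each was made on only one day, some temperature differences are inseparable from day effects, and you should make another batch containing all four.

In the figure, plot the three slide means as points, with their mean and standard deviation, using different symbols for the two days. The caption can read "mean ± SD of three slides, six drops per slide". The two-degree difference may survive, but it is close to typical goniometer uncertainty, so judge whether it matters in practice. For more precision, add slides rather than drops.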